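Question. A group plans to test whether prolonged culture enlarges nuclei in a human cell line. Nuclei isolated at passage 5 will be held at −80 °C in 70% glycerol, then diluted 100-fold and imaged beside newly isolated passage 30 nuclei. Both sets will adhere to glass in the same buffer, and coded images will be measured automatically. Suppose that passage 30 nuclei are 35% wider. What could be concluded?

Model answer. Observer bias is unlikely, since measurement is coded and automatic. However, the reference sample has been preserved and the test sample has not. Any change that survives removal of a preservative gets counted as part of the difference under study.

Isolated nuclei frozen in 70% glycerol can keep only about three quarters of their width and two thirds of their height, even back in their original buffer. This is known from one line and is unexplained. A baseline reduced to 0.74 of its width would make unchanged nuclei look 35% wider, so the result would not establish enlargement.

The comparison needs nuclei with the same storage history. The group should measure each passage fresh with the same calibration, or store both identically and image at equal delays after thawing. Splitting one preparation, and measuring width and height in at least 20 fresh and 20 thawed nuclei, would show how much storage alone contributes.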